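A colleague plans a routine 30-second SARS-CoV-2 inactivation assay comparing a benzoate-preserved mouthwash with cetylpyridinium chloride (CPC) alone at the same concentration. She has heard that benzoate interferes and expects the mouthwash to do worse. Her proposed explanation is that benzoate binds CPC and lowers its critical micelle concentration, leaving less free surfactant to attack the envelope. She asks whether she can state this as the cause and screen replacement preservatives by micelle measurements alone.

She can say outright that benzoate makes CPC less effective against SARS-CoV-2 in vitro. She should call the micelle account a likely explanation, because it has not been demonstrated. For the same reason, micelle measurements cannot replace infectivity when choosing a preservative. If the explanation is wrong, that screen could approve another antagonist.

Her comparison also changes all the excipients at once. A benzoate-preserved rinse may manage roughly 3 log10 where 0.07% CPC manages over 5, but a gap like that does not show that one ingredient caused all of it.

She should retain the CPC-only arm and add an arm of CPC plus benzoate at the mouthwash's levels. Each other suspect excipient and each replacement preservative needs its own arm too. All must share the same pH, soil and exposure time, and pairs that both reach the detection limit should be retested after dilution.

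The plan should proceed with those additions, with the mechanism offered as a hypothesis and the preservative chosen by measured virus inactivation.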